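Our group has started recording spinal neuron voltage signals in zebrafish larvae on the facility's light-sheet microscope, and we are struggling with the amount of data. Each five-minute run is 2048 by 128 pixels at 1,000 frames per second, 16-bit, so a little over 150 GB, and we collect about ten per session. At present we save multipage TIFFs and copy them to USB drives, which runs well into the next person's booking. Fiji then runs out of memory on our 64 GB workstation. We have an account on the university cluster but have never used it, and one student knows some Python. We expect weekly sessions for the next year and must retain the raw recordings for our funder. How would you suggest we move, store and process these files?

I'd process on the cluster and keep the raw data in the university archive. Request space now, since 1.5 TB weekly approaches 80 TB a year before compression or backup.

Acquire to a local NVMe drive and schedule a checksummed Globus or rsync transfer, which takes 30 to 45 minutes over 10 gigabit Ethernet. Failing that, record straight to a removable 4 TB NVMe drive that sustains over 600 MB/s, and take it with you.

Keep two verified copies, and convert working data to chunked Zarr with lossless Zstandard compression. Ask the cluster staff to help your student run one job per recording for motion correction and trace extraction, starting with VolPy on a ten-second clip.

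Meanwhile, Fiji's virtual stacks will let you inspect runs without filling memory.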